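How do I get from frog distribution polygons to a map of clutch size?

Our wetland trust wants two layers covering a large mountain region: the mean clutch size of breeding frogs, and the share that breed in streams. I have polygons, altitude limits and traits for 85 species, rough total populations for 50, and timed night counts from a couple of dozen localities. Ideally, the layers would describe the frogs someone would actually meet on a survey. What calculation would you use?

Best answer: Use all 85 species, and let each count once wherever it occurs, even though you want an average over individuals.

You might be tempted to turn those populations into densities by dividing by polygon area. That assumes a frog is equally common throughout its range, and can hand most of a cell's weight to something that barely occurs there. There may also be very little to correct. If common and rare frogs lay similar clutches, a plain species average is already close to the average over individuals.

First, trim the breeding-season polygons to each species' altitude band and stack them on equal-area cells. Log-transform clutch size, since it is skewed. In a cell with S species, add the log clutch sizes and divide by S. Your second layer is the number of stream-breeding species divided by S.

Next, see whether commonness follows the traits. At each locality, correlate log abundance with log clutch size and run an analysis of variance on breeding habitat. Strong relationships would mean that your layers give the common frogs' traits too little influence.

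Then hold out localities that lie far apart. Their observed mean is Σnt/Σn, with n as frogs per search hour and t as the trait, coded 0 or 1 for stream breeding. Regress mapped against observed values and give both R² and slope. Try density weights too, rerunning both versions on the same 50 species for fairness. Switch a layer only if it does better that way.

Warn the trust that peaks will be understated and contrasts may shrink by half or more. Getting species richness right will not show that the traits are right. This advice rests largely on winter birds, with imperfect counts that may favor equal weights, so your frog check matters. Prefer reliable local abundances wherever they exist.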